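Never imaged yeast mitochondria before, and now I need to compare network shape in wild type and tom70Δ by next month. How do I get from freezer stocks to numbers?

Label both strains with a matrix-targeted fluorescent protein, take z-stacks of live log-phase cells, and measure the networks with MitoGraph. Allow about three weeks.

1. Streak both strains on YPD and grow for two to three days at 30°C. Use the mutant's own parent as wild type, confirm the deletion by PCR, and check growth on glycerol, since petite cells have altered mitochondria.

2. Get a Su9 presequence GFP plasmid, such as pYX142-mtGFP if your strains are leu2, from a neighbor or Addgene now. Presequence import depends mainly on Tom20, so this reporter suits tom70Δ. Transform with lithium acetate and keep three transformants per strain.

3. Grow overnight in selective synthetic medium, dilute, and let the cells double at least twice to an OD600 of 0.4 to 0.6. Start with 2% glucose. Glycerol gives a larger, more branched network and makes a useful second condition.

4. Coat a glass-bottom dish with 1 mg/ml concanavalin A, rinse, settle the cells for ten minutes, and add fresh medium. Image within about half an hour. Avoid sealed slides and water washes, because oxygen or nutrient deprivation changes the network.

5. Use a 100× oil objective, ideally on a spinning disk, with 0.2 µm steps through about 7 µm. Keep illumination low and settings identical, and take a brightfield image for outlines. Widefield with deconvolution also works.

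6. Collect about 50 cells per strain on each of three days, using a different transformant each day. Crop single cells and extract total length, number of separate pieces, branch points and the fraction in the largest piece. Normalize length to cell size, and do statistics on the daily means.

Run a few wild-type cells through the whole analysis first. They should show connected tubules near the cortex. If the software stalls you, score coded images as tubular, fragmented or aggregated. If the plasmid is delayed, try 100 nM MitoTracker Red CMXRos for 20 minutes, remembering that uptake depends on membrane potential.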